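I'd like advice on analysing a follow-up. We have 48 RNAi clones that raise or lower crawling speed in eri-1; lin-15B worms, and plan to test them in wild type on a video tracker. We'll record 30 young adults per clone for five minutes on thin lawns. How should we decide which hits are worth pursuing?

Your hits come from animals made unusually vulnerable to the treatment, and your measure can go up or down. In that arrangement, ordinary animals may respond in reverse, perhaps because less of the target is lost, or because a tissue with an opposing role escapes.

Your screening strain admits RNAi to neurons, whereas wild type will mostly report on other tissues. A clone might slow one and speed up the other, and a simple replication criterion would reject it. This happens with gut dye uptake, but for locomotion it remains something to check.

Track both strains on the same days, and calculate log2 speed ratios to their respective empty-vector controls. Anticipate many weakened hits, and define a reversed group in advance, with two-sided confidence intervals on different sides of zero. Pursue that group along with the retained hits. After an independent repeat, feed the enhanced strain each reversed clone diluted with empty-vector bacteria. If it now responds like wild type, suspect depth. Otherwise, compare neuron-restricted knockdown with knockdown in muscle or gut.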